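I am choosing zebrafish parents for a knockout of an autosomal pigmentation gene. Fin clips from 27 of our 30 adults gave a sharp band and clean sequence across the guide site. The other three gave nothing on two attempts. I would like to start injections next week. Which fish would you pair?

A Sanger read reports only the chromosomes that amplified. If a deletion removes a primer site, carriers look wild type and homozygotes give nothing. White-eyed crickets can harbor just such a period allele, which mimics a knockout, and your three blanks could likewise be a genotype.

Amplify the target, a neighboring exon and an unlinked control from those three. Repeated target failure with a working control suggests deletion. For every prospective parent, run validated digital PCR for the target against a single-copy autosomal reference. Pair only fish with ratios near 1, since 0.5 indicates a missing copy.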